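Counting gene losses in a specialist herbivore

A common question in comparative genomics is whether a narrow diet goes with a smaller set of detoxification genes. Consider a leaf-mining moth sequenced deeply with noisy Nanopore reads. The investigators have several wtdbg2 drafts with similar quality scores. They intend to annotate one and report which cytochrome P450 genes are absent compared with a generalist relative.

An apparent gene loss may be an assembly gap. Runs seeded with ordinary k-mers (`-p 0 -k 17`) and homopolymer-compressed k-mers (`-p 19 -k 0`) can miss different regions, even when their scores match. Before annotating, produce both, compare their complete BUSCO genes by identifier, and align their contigs. Where the poorer draft supplies genes or spans breaks, apply quickmerge with the fuller draft as query. Retain the product if, at equal polishing, it is more complete and contiguous without inflated size or duplication. Because transfer is imperfect, search both inputs before declaring any gene lost.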